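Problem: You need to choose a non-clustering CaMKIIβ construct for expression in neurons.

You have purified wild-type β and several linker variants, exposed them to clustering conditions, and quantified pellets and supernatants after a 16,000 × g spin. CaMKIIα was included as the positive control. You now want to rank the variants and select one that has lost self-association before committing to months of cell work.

Repeat the separation at 100,000 × g for 30 min at 4 °C before ranking anything. Even wild-type β clusters mostly escape 16,000 × g, probably owing to their small size or low density. A variant that still clusters can thus look defective, and a successful α control cannot exclude this.

Prepare for the repeat by clearing every stock at 100,000 × g for 45 min at 4 °C. Gentler clearing can leave aggregates that contaminate the assay pellet. Induce each protein separately at 0.5 µM, and pair it with a pH 7.4 EGTA control lacking calcium, calmodulin and ADP. Spin equal volumes, keeping a parallel set at 16,000 × g. Tabulate pellet/(pellet + supernatant) for each condition, along with the induced-to-control ratio.

Reject variants that respond only at high speed, since they still associate. Shortlist those with no induced increase at 100,000 × g when wild-type β clearly shows one. If controls mostly pellet, recheck the stock and shorten the spin. Pelleting is indirect evidence and could miss very small clusters, so confirm your candidate by imaging.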